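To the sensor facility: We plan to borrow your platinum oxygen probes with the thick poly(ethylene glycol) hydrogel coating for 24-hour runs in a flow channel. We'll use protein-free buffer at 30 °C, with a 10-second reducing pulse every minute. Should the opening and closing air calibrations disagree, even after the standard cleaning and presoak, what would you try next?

Cleaning and soaking address a probe's starting condition, but yours will also be driven 1,440 times between calibrations. Anything that operation leaves behind can build up, however carefully an instrument was prepared.

With thick pHEMA coatings, pulsing platinum every 2 minutes raises the current magnitude by roughly 65% daily, compared with 3% for hourly pulses, possibly through chemical changes in the polymer. For our coating this is only a suspicion, but a higher closing calibration would fit, and your late oxygen values would be overestimates.

We would cut the total pulse count, since a pause sufficient for oxygen recovery may still permit drift. Run three unused probes every minute and three hourly, for 24 hours at constant oxygen and temperature. If both groups gain a similar percentage per pulse, divide your acceptable drift by that figure, and spread no more than that many pulses across the day.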